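A nearly blank chromatogram might persuade you that a reactor of leaky E. coli has released no peptide. Yet a gel of detergent-treated culture liquid can show plenty, probably held in vesicles that resist acid extraction. Spiked peptide assays normally, being already free. A control that escapes the obstacle cannot warn you of it.

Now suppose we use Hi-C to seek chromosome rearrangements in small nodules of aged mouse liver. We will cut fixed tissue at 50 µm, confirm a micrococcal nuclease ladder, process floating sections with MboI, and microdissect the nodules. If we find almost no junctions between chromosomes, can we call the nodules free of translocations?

The buried chromatin corresponds to the enclosed peptide, MboI to the acid, and the ladder to the reassuring spike. Micrococcal nuclease digests liver this thick, whereas MboI does poorly above about 10 µm, possibly because the larger enzyme diffuses less readily. Few cuts mean few junctions, so we could miss a real translocation.

Unlike the peptide assay, this one needs more than detergent: we must shorten the path. Fix small blocks in 1% paraformaldehyde for 4 h at 17°C, which makes them firm enough to cut and process at 8–10 µm. Give the sections 1.2% SDS at 65°C for an hour, then Triton, and verify MboI digestion on a gel before interpreting any absence.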